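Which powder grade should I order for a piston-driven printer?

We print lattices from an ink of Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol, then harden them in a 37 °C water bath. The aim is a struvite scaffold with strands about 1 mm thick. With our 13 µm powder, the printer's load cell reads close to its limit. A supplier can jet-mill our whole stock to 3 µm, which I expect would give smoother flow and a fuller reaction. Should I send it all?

Have only a quarter milled, and blend it with three parts of your present powder. A wholly fine ink may need more force, whereas the blend can need much less, probably because small grains fill the gaps and release glycerol for flow.

The larger reason is the mineral you want. All the water must come from the bath, and struvite binds six molecules to dittmarite's one. Fines seem to restrict entry by narrowing pores and forming an early skin. Milling everything can therefore almost abolish struvite without consuming any more powder, and thin strands are no guarantee against this.

Print inks with no fines and with 25% fines at identical salt content and solids loading. Record the steady piston force through your actual nozzle. After three and seven days in the bath, quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement. Even the blend sacrifices some struvite, so reduce the fines as far as printing allows. Recheck stored cartridges, which can stiffen within weeks.

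The evidence is narrow and the mechanism inferred, so confirm this with a small order first.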